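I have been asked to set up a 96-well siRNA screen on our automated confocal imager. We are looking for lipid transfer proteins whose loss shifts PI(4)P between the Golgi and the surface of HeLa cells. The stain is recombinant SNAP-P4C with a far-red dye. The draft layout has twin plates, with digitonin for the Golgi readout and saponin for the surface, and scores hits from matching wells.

A hit list from twin plates could mistake differences in knockdown or handling for lipid redistribution. That layout answers a limitation of antibodies, which this probe does not share. I will fix one plate with warm 4% paraformaldehyde plus 0.2% glutaraldehyde, quench, and apply 500 nM probe with 0.5% saponin and 5% BSA for 45–60 minutes on ice. The imager can then read surface, Golgi and endosomal signal from each cell. Since support for this is mainly qualitative, I will confirm the compartments with markers in pilot wells.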